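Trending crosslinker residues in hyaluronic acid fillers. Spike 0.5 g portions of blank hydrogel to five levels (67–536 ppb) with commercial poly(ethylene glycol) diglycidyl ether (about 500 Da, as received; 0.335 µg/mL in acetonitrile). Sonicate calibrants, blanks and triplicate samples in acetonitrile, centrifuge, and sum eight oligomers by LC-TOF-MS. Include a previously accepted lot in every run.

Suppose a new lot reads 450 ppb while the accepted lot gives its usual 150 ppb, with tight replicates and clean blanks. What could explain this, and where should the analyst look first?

Let's see whether anything we add or do could manufacture a threefold gap. We use the standard as received, so some of its weight may be water, chlorohydrins or hydrolysed chains. If it were only 70% diglycidyl ether, our readings would really be 315 and 105 ppb. That matters against an absolute limit, but the ratio is still three. A standard that had recently deteriorated would also have raised the accepted lot, and it hasn't moved.

Next we have the acetonitrile, which carries the spike but also dilutes the extract and collapses the gel. Our spikes run from 0.1 to 0.8 mL, so unless we top up to a common volume, the high calibrants are diluted most and the curve flattens. Suppose we added a further 1 mL to every tube without compensating. Counting the gel's water, the true values would be roughly 310 and 130 ppb. The volumes are worth confirming, but even then we have well over twice the residue.

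What about sonication and spinning? The bath warms the sample, and the collapsed polymer takes some liquid into the pellet, so a different gel could give a different recovery. But we would need one lot to release its PEGDE three times as efficiently as the other. These small, neutral oligomers dissolve well in aqueous acetonitrile, have little reason to stick to tubes in it, and survive brief warming near neutral pH. For lots of the same formulation, a difference that large is implausible.

So the likeliest explanation is that the new lot really contains about three times as much residual PEGDE, through poorer removal or less complete reaction. We should look first at its washing or dialysis record, including time, exchanges, bath volume and gel piece size. Then we check the crosslinker charge and supplier lot, and the reaction pH, temperature and time.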